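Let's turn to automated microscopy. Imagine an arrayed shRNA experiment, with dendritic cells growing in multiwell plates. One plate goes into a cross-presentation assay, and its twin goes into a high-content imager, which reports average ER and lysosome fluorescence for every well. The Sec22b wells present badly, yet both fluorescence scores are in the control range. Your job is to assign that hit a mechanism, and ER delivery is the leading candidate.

Remember that the machine only reports on compartments you labelled. Those cells could have lost nearly all their storage endosomes and earned the same scores. Why would that matter? These endosomes carry IRAP, a peptide-trimming enzyme, and they act as a brake on phagosome maturation. Take IRAP away and antigen is destroyed sooner and cross-presented less, even with ER proteins reaching the phagosome.

So you prepare another plate and label Sec22b, IRAP and syntaxin 6. That last marker tells you whether the damage extends beyond IRAP. Run the imager in confocal mode, with ten or more planes, no saturated pixels and the same exposures for non-targeting wells. Now, here is the essential part: outline individual cells, and plot each marker against the Sec22b left in that cell. Averaging a well throws away the dose series that variable knockdown gives you.

Do both markers fade as Sec22b fades? Then you have two candidate mechanisms, neither established. And since the evidence for this fading involves only one hairpin in mouse cells, add wells with shRNA-resistant Sec22b and ask whether endosomes and presentation both return.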